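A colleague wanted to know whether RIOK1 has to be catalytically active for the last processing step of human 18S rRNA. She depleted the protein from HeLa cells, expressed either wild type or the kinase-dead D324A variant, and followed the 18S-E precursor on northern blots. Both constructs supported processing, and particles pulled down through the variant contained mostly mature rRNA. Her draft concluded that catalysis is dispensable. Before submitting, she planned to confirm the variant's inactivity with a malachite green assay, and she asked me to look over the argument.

The conclusion goes beyond the data, and malachite green would not repair it. An enzyme that splits one ATP and keeps the products gives almost no free phosphate, yet one event may be all a subunit needs. D324A on matured 40S particles appears to hold ADP and a phospho-aspartate. That assignment rests on cryo-EM density and gives no rate, so I recommended the following work.

1. Trace the "dead" label to its assay. Weak autophosphorylation or reduced phosphate release does not exclude a single turnover.

2. Deplete RPS26 to collect uncleaved pre-40S particles, since her present pull-downs have little left to process. Test adding RPS26 back, as ATP alone stimulates cleavage only partly.

3. Incubate wild-type and mutant particles for an hour with buffer, 1 mM ATP or 1 mM AMP-PNP. Shorten the RNAs by oligonucleotide-directed RNase H digestion, separate them on a denaturing gel, and compare mature/(mature + precursor) with the buffer value.

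4. Judge the need for hydrolysis from the non-hydrolysable AMP-PNP. Stimulation suggests that binding is enough. A lack of stimulation decides nothing, because the analogue may imitate ATP badly.

5. Find out what the mutant holds. Supply alpha-labelled ATP under single-turnover conditions, denature the complexes and separate the nucleotides, so that bound ADP is counted. If she obtains a structure, she should compare the fit of ATP with that of ADP plus a phosphorylated residue.

6. Measure RIOK1 release separately by blotting re-isolated particles and normalising to a core ribosomal protein. Accumulation on finished subunits would indicate a release defect.

The analogue comparison and the bound nucleotide matter most. Until she has them, the draft should say that D324A supports processing and that repeated ATP turnover appears unnecessary, with binding and a single ATP cleavage both still possible as the trigger.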